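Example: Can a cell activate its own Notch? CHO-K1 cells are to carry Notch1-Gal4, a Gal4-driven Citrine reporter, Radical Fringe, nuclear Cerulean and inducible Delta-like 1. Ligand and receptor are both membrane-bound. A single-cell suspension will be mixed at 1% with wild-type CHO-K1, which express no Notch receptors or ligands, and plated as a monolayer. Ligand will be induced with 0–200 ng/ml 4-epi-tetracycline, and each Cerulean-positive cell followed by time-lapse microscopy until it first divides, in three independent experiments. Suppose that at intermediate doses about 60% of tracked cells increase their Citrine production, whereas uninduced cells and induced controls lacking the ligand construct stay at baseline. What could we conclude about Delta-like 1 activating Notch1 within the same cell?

Let's start with what a Notch co-culture assay normally relies on. It was built for signalling between touching cells, so using it to show self-activation requires that each reporter cell has no outside source of ligand. Both proteins are membrane-bound and the wild-type cells supply no ligand, so we mainly need to consider contact with another engineered cell.

How often would that happen? With 1% engineered cells and roughly six neighbours each, about 6% would touch another by chance. To explain 60% responding, we would need roughly ten times that, with every contact productive. Clumping could raise the figure, but we start from a single-cell suspension. Migration and thin protrusions could add encounters, but they are unlikely to close that gap, and the Cerulean nuclei let us see and exclude close pairs. The one neighbour that dilution cannot remove is a sister cell, and we avoid that by stopping at the first division.

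Could Citrine instead reflect an earlier signal, or the inducer itself? We induce ligand after dispersing the cells and score an increase in production, so leftover fluorescent protein would not explain it. The flat uninduced cells argue against a response to handling, and the induced cells lacking the ligand construct argue against a direct effect of 4-epi-tetracycline.

We can therefore conclude that Delta-like 1 at intermediate levels activates Notch1 in the same cell, without needing a ligand-bearing neighbour. Occasional contacts could account for only a small share of the responders. The conclusion applies to these engineered CHO-K1 cells expressing Radical Fringe, and it leaves open whether activation happens at the surface or inside the cell, and how much occurs at natural expression levels.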